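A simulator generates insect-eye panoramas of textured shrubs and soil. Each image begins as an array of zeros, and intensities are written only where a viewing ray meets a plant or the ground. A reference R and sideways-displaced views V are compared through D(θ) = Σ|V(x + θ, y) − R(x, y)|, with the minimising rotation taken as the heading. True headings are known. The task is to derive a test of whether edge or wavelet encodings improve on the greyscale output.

Each term in D compares terrain with terrain, sky with sky, or terrain with sky. For uniform sky intensity s and terrain intensity t, the last kind contributes |s − t|. When s is very high, those terms can swamp the rest and favour nearby silhouettes. Edges and wavelet details send uniform sky to zero, so their gain would then be confounded with sky removal.

In this simulator, rays that reach the sky hit nothing, and their pixels retain s = 0. Zeroing the sky would return exactly the same image. All the encodings already agree on empty sky, so the greyscale output is the proper baseline as it stands.

The ordinary comparison follows. For each encoding, transform both R and V, minimise D, and take the smallest angle between estimated and true headings. Let F(d) be the fraction of locations at displacement d with errors above 22.5°. The tolerated displacement is where F reaches 0.10. Compute it at 0.5, 1, 2 and 4°/px, checking other error thresholds, tilt and obstruction. An encoding that tolerates more displacement than greyscale can be credited with an improvement under those conditions.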